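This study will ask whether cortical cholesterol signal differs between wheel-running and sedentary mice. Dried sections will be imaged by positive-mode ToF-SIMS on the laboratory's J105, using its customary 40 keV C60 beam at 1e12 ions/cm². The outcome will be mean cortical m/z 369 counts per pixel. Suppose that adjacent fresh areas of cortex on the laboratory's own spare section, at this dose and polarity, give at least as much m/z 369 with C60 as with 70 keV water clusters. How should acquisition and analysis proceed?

We will keep 40 keV C60, with the settings used on the spare section, for every animal.

Beam choice becomes a problem when grey matter contains cholesterol but yields almost no signal. In low-dose positive-mode work on dried mouse brain, that happens in the cerebellum with 70 keV Ar/CO2, which gives less m/z 369 than 40 keV C60 despite causing less fragmentation. C60 can also fail in grey matter, and its performance is not consistent across laboratories. Water clusters are therefore the normal starting point, followed by a local check.

Here that check is already satisfied. Under-detection would appear as a water yield well above the C60 yield, beyond the variation between areas. C60 instead equals or exceeds water in the relevant tissue, dose and polarity, so it is detecting cortical cholesterol on this setup.

We will outline the same cortical region in each section, calculate its mean m/z 369 counts per pixel, and average the sections from each mouse. Runners and sedentary animals will then be compared on those C60 values as planned.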